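You might think the engineering has failed when a plant immune receptor, given a new recognition domain, still pulls down its old target. But that target no longer triggers a response, and it comes down even with the domain deleted. The rest of the receptor supports the association. A signal can outlast its obvious source when something else also supplies it.

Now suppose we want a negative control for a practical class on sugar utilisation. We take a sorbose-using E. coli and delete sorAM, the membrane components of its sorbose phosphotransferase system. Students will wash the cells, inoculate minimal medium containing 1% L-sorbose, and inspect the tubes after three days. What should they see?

For the deleted domain, read SorAM. For the rest of the receptor, read all the other transporters, with the sorbose enzymes waiting behind them. Cloudiness cannot tell you which one admitted the sugar. So expect that our negative control may grow, and that students will blame contamination.

Such a mutant can indeed grow on sorbose, probably through other phosphotransferase systems, though strains may differ. Deleting sorE, the sorbose-1-phosphate reductase gene, abolishes that growth. Delete it in frame, and check for 72 hours beside parent and no-carbon tubes. Then test broth with and without sorbose, because this mutant can be inhibited by the sugar as well as unable to eat it.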